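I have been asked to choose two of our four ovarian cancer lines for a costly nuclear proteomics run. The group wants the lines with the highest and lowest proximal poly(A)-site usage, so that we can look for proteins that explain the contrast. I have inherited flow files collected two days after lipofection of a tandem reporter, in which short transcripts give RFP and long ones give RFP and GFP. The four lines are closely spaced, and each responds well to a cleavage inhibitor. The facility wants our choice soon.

I need to put the reporter into each line's genome with piggyBac before I rank anything. Transient plasmid can flatten real differences between lines, so these files could have me choosing the extremes on noise. The inhibitor response only tells me that the reporter detects inhibition within a line.

I will clone the doxycycline-inducible reporter and a control without the proximal site between piggyBac repeats, supplying rtTA and a selection marker. Each line gets three independent transposase co-transfections per construct. I will select for about two weeks, until an unselected culture given no transposase stays dark on induction.

Then I will induce everything together and read at about 48 hours, once a pilot shows stable ratios. Each pool's score will be its median log2(RFP/GFP) among RFP-positive cells, minus that line's control value. The highest and lowest lines go to proteomics, provided that RT-qPCR of several endogenous genes, including some with intronic sites, agrees in direction.

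Evidence for this masking is limited and supplies no correction factor for the old files. I will ask the facility for a later slot.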